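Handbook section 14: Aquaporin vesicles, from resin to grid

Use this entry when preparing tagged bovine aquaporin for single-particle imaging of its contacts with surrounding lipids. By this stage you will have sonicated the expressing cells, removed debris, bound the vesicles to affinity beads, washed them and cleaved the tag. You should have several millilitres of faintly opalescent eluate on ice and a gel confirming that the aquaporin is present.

Micrographs of affinity-purified vesicles can have poor contrast however long the beads were washed, probably because small leftover material adds background. Step 3 addresses this and matters most.

1. Set aside some eluate as a control, because the evidence for this procedure is only qualitative and the contaminants remain unidentified.
2. Concentrate the rest to 0.5 ml at 4 °C, then pellet aggregates at 10,000g for 2 minutes. Do not stop here, as the filter also retains contaminants above its cutoff.
3. Pass the sample through a Superose 6 Increase 10/300 in elution buffer and take the void, normally at 8.5–9 ml. Vesicles bypass the pores that hold smaller species back, so they can give much clearer, more evenly populated images.
4. Keep subsequent fractions, since the tiniest vesicles may arrive late.
5. Bring the void pool to about 30 µl in a 100 kDa filter to offset dilution, and freeze it while fresh.
6. Compare its micrographs and class averages with the control's, keeping vesicle concentration and ice thickness alike because both affect appearance.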